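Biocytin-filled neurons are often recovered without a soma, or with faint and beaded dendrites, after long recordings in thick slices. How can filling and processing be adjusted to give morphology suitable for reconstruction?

Missing somata usually leave with the pipette. Withdraw slowly along its axis in small steps, watching for resealing into an outside-out patch.

Beading usually reflects a deteriorating cell, so use 0.2 to 0.3% biocytin, check internal osmolality afterwards, and limit recordings to about 30 minutes where possible. Choose cells at least 50 µm deep, allow 15 to 30 minutes in oxygenated ACSF after withdrawal, then fix overnight in 4% paraformaldehyde at 4°C.

For faint staining, improve penetration with 0.3 to 0.5% Triton X-100 and fluorescent streptavidin at 1:500 for 48 hours in the cold. Mount cell side up with spacers to prevent flattening. If deep branches remain dim, clear or resection the slice. A briefly recorded control cell will help separate recording damage from processing problems.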